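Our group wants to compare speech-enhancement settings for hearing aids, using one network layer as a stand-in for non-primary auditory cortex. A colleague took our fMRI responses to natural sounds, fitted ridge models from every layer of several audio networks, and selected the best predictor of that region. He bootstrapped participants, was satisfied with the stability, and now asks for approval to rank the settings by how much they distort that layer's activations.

Repeat the layer selection with representational similarity analysis (RSA) before ranking anything. Ridge can discard features that cortex lacks, so its favorite layer may contain many of them, and they would all enter the distortion score. RSA counts them against the layer. The bootstrap used ridge every time and could not expose this difference. Neither metric is known to be the right one.

For every sound pair, calculate one minus the Pearson correlation between response patterns. Select the layer whose dissimilarities have the highest Spearman correlation with the region's, and score it on held-out sounds. For networks that outpredict a filterbank, express both selections as (index − 1)/(number of layers − 1). Correlate these depths between metrics, and then between participant halves within each metric. If the halves agree much better than the metrics, the stand-in depends on an analysis choice, and recruiting more people is unlikely to settle it.

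Approve a single layer only if both metrics select it. Otherwise, rank the settings with each candidate, label the rankings by metric, and report only the preferences they share. Even an agreed layer has not been shown to compute what cortex does.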